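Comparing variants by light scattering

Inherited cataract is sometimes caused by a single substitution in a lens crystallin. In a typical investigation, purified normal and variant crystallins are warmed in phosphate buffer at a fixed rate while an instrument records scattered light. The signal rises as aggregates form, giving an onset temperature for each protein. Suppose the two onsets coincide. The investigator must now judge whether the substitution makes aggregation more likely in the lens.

Repeat the ramp for both proteins with and without 30% (w/v) Ficoll. Lens cells are crowded with macromolecules, which favours self-association, so a tie in dilute buffer may be a false negative. Mix one volume of protein with three of 40% Ficoll or buffer, match protein concentrations and heating rates, and subtract each medium's blank. Calculate variant minus normal onset in each medium, with confidence intervals from replicates. A more negative gap in Ficoll indicates a weakness that buffer understated. Evidence for such hidden defects is limited, so titrate Ficoll and compare dextran and sucrose before crediting crowding.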